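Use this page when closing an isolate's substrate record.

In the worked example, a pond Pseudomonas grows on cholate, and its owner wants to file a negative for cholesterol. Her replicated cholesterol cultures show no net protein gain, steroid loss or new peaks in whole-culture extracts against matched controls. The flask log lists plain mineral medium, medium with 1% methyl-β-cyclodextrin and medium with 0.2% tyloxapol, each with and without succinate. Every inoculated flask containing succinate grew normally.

1. Read the flask log first. A negative is doubtful when the steroid was presented in just one way, since a strain may depend on a particular carrier. This log already covers both carriers and neither, with and without extra substrate, so that doubt does not apply.

2. Confirm that the cells were healthy, because a dead or inhibited inoculum says nothing about substrate range. Normal growth on succinate shows that these cells were alive and tolerated the additives.

3. Check the arithmetic, since both growth and removal belong in the record. Protein with cholesterol minus protein without it should be within assay noise of zero. The same should hold for 1 − (cholesterol in culture ÷ cholesterol in uninoculated control).

4. File the negative as proposed, writing "Cholesterol metabolism was not detected under the conditions tried." Attach the media and incubation time so that readers can see its scope.

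5. Move on to the next isolate. Growth on cholate does not imply the enzymes for cholesterol, and carriers cannot supply them.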